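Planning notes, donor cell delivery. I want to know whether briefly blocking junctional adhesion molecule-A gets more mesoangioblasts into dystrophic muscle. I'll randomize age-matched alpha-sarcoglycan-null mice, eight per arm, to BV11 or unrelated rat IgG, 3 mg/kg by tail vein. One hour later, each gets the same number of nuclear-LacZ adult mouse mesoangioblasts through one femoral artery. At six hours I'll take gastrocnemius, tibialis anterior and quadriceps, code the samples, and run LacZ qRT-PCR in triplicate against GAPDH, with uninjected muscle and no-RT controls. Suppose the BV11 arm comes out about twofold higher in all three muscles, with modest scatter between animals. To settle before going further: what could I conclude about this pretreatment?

The assay responds to LacZ RNA relative to total tissue GAPDH RNA. Host muscle has no LacZ transcript, uninjected muscle defines background, and the no-RT controls reveal transgene DNA. RNA from dead cells degrades quickly, and six hours allows little proliferation, so the signal is a reasonable measure of donor cells present. A false doubling would require BV11 to double reporter expression per cell or halve muscle GAPDH. Neither is likely within seven hours, particularly as muscle fibres supply most of the GAPDH and would swamp any shift in inflammatory cells.

An antibody against a junctional protein could also make vessels leaky and cause oedema. Extra fluid, however, adds neither LacZ nor appreciable GAPDH RNA, so it cannot distort this ratio as it might a measurement per gram of tissue. If looser junctions let more cells through, that is a real delivery effect. Leakage elsewhere is a matter for later safety work and would not reverse this result.

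Homogenized muscle also includes donor cells lodged inside vessels, which can be a substantial share this soon after arterial injection. If BV11 did nothing, both arms would still contain LacZ from such cells, but their ratio would be near one. Trapping alone could give a doubling only if BV11 itself markedly increased vascular retention. That is less natural for a junction-blocking antibody than easier passage into tissue, although PCR cannot locate the cells, and sections stained for LacZ and endothelium would be needed to claim extravasation.

The supported conclusion is that BV11 pretreatment roughly doubles early donor mesoangioblast accumulation in the injected limb's dystrophic muscles compared with control IgG, as measured by LacZ transcript at six hours. Agreement across three muscles shows that the effect extends through the sampled territory. This justifies going on to test lasting engraftment, alpha-sarcoglycan restoration and function, which this time point does not address.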